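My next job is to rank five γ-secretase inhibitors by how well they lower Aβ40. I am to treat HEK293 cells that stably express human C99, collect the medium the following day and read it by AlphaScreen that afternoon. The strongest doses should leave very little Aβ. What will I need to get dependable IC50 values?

The C99 here is made inside living cells, and that settles how much checking I need. Seeing C99, AlphaScreen and small signals together reminds me of the trouble reported in a solubilized-membrane assay, where purified C99 that has been frozen gives erratic low-substrate readings despite high activity at saturation. For that experiment I would purify substrate just before use, or test a frozen stock for replication and proportional dilution. My substrate is never purified or stored, so I have no stock to test or replace.

Ordinary assay validation will do. I will make Aβ40 standards in culture medium, confirm spike recovery and choose a sample dilution within the working range. Each plate will carry replicate wells, vehicle controls and a fully inhibited control. A viability measurement will show whether a drop in Aβ merely reflects dying cells.

I will run the dose series as proposed, normalize to vehicle and rank the compounds from the usual four-parameter fits.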